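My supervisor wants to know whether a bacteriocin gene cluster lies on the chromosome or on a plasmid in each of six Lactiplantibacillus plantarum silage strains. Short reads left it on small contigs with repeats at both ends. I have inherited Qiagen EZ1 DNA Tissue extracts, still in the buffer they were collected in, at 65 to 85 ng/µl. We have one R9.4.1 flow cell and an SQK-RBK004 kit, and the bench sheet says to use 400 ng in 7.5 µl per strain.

A rushed answer could call the cluster plasmid-borne merely because it sits on a separate contig, when the assembly was too thin to join it to the chromosome. I need enough long reads to cross those repeats, and that depends on how I set up the libraries.

Following the sheet would take 4.7 to 6.2 µl of each extract. However, EZ1 eluate reportedly inhibits this preparation once it exceeds 2 µl, perhaps because sodium azide reaches the transposase reaction. Chasing 400 ng could cost me the very reads I need, so I will let volume set the input.

1. I will confirm the elution liquid for every tube. My ceiling is 2 µl for EZ1 buffer and 7.5 µl for water.
2. I will take the lesser of that ceiling and 400 divided by the concentration. All six come to 2 µl, plus 5.5 µl of nuclease-free water.
3. I will check the mass, which is 130 to 170 ng. Closure is possible from about 125 ng, so these go ahead uncleaned, even if the buffer makes A260/230 look poor.
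4. If a replacement extract supplies far less, I will flick it with 1× AMPure beads, wash, elute in about 20 µl of water, requantify and recalculate.
5. I will aim for 50× or more per strain. Coverage under about 30×, mean length under 2 kb or read N50 under 3.2 kb would make closure doubtful.
6. I will assemble with Flye, trying another assembler on open chromosomes. I will assign a location only where reads span the flanking repeats, and report the rest as unresolved.

The inhibition has not been firmly demonstrated, and these strains' repeats may resist closure anyway. If yields disappoint, I will compare several eluate volumes with a bead-cleaned control on separate barcodes before raising the input.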